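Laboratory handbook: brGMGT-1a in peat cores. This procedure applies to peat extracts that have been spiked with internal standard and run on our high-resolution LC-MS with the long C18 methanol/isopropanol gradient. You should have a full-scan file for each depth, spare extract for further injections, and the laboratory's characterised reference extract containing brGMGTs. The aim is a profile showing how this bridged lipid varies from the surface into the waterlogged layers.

1. Search first in the minute after brGDGT-1a. Find that compound at m/z 1022.010, overlay m/z 1019.994, and look along its tail for two maxima delayed by around 0.4 and 0.7 minutes. It is tempting to look earlier, because bridged isoprenoid lipids lead their unbridged equivalents on C18 by a few minutes. That pattern is an unsafe guide to brGMGT-1a, although the reason for the difference is unknown. The normal-phase delay of about 20 minutes does not apply either.

2. Review the rest of the chromatogram. The guide values derive from marine particles on just one method, and peat may contain another mixture of isomers with different spacing or splitting.

3. Hold the mass tolerance near 3 ppm. The second carbon-13 isotope peak of brGMGT-1a falls only about 9 ppm below brGDGT-1a, so wide windows mix their signals where they overlap.

4. Fragment every candidate. The singly cyclised brGDGT-1b also has the formula C₆₆H₁₃₀O₆, and neither mass nor position proves which you have. Unbridged compounds shed a whole alkyl chain easily, while bridged ones resist doing so.

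5. Inject the reference extract in both normal and reversed phase. Matching distributions support your assignments. Record the offsets you obtain, and measure them again whenever the column or gradient changes.

6. Integrate both peaks once they are confirmed. They are presumed to be isomers, but do not give them normal-phase isomer labels, because the correspondence is not established.

7. Add the areas of [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ wherever present, since the signal is shared among them. Divide by the internal standard area and account for the mass of peat extracted. The result allows comparison between depths, but true ratios between compounds require response factors.

8. Validate any more highly methylated brGMGTs individually, because their positions cannot be taken from that of brGMGT-1a.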